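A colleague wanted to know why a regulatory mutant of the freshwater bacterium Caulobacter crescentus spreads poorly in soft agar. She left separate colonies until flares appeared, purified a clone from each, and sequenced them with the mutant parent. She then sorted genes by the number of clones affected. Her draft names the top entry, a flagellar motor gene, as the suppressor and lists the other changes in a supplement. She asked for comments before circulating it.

The draft supports selection on the motor gene, but it cannot yet connect that selection to the missing regulator. Normal cells also compete to reach the colony edge, and a motor change might help them just as much. Sequencing the unselected parent cannot reveal this.

She should repeat the plates with independent wild-type colonies alongside, matching conditions and incubation time, and purify their edges even if no flares form. She should sequence at least two of these isolates and their own parent, then subtract parental variants. New mutations anywhere in the same motor gene would make it a probable assay adaptation. Their absence would be weak reassurance, since two controls miss a gene hit in half of lineages a quarter of the time. Sequencing that gene in more edges is cheap.

The supplement may hold the answer. She should add any large deletions, group the mutant-specific changes by operon and pathway, and look for a group that would offset the defect.

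This problem's frequency in Caulobacter is uncertain, and the motor change may still contribute. The draft should say "candidate" until the alleles are rebuilt separately and together.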